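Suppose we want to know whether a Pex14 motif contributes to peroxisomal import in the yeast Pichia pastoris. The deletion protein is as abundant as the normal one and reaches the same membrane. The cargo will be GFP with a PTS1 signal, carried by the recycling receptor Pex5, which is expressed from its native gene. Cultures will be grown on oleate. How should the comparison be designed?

Destabilisation is the obvious worry, but the protein's normal abundance and location answer it. More troublesome is that we would infer a step's efficiency from accumulated output, which can stay maximal while the step falters. A crippled bacterial sensor kinase, for example, can still fully control its reporter gene.

Surplus Pex5 could likewise keep GFP arriving and make the motif seem irrelevant. Such masking occurs with Pex7 in budding yeast, although here it is only a suspicion.

Make carrier abundance a variable. Put Pex5 under adjustable control and find, by immunoblot and imaging, a low level at which wild type still imports. Tenfold less suits Pex7, but Pex5 needs its own calibration. Compare mutant and wild type at native and matched low levels, looking for a gap that opens with scarcity. Before declaring the motif dispensable, also compare organelle-bound with total Pex5 at native expression to check for trapping.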